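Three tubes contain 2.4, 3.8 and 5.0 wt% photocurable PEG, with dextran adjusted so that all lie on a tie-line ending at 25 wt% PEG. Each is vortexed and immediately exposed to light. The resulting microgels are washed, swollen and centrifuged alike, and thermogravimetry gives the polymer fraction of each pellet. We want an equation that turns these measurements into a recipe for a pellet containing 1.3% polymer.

Work backward from the balance. The measured fraction, w, is the mass lost at about 350–425 °C over the wet mass. With swelling conditions and packing fixed, it depends mainly on the PEG concentration at gelation, c, so write w = f(c).

At equilibrium, c would be 25% in every tube, predicting three identical pellets. Vortexing, however, appears to partly erase the difference between the phases. In the limit of complete mixing, conservation of mass makes c equal to the overall concentration, P. An immediate cure captures something toward that limit, making P the useful variable.

Expanding about a central value P₀ gives w ≈ w₀ + b(P − P₀), or w ≈ a + bP. Nothing requires a to vanish, since this is a local approximation and swelling itself varies with concentration. Fit both constants to the three pellets, then use P = (1.3 − a)/b, with w in percent, provided the answer lies between 2.4 and 5.0.

Long standing lets separation advance and raises w, so keep the delay short and fixed. The mixing step is an inference. Test it by remaking the 3.8% batch on another tie-line, which should leave w nearly unchanged.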